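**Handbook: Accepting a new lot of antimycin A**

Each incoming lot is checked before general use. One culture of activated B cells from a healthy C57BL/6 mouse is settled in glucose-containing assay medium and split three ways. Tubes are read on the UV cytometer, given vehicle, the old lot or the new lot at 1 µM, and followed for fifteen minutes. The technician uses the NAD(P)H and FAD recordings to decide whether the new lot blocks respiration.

1. Note the cells' history, because it determines how to read the signals. B cells with a longstanding fault in mitochondrial DNA replication can stay at near-resting NAD(P)H and show a raised redox ratio despite poor respiration. Not every lab sees this, so anyone using such cells should check it against oxygen consumption. Here, one healthy culture is inhibited for minutes, so use the conventional reading.

2. Apply the same live, single-cell gate to all tubes, because dead cells and doublets distort intensities.

3. Take median NAD(P)H at 450/50 and median FAD at 560/40, both before addition and at the plateau. Medians limit the influence of rare bright events.

4. Calculate FAD/(NAD(P)H+FAD) and subtract each tube's starting value. Read a decrease as inhibition, because a suddenly blocked respiratory chain lets NADH accumulate.

5. Check that the vehicle tube stays steady, since drift could imitate a drug effect.

6. Accept the new lot if it raises NAD(P)H and lowers the ratio about as much as the old one. This shows comparable activity at the working concentration.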